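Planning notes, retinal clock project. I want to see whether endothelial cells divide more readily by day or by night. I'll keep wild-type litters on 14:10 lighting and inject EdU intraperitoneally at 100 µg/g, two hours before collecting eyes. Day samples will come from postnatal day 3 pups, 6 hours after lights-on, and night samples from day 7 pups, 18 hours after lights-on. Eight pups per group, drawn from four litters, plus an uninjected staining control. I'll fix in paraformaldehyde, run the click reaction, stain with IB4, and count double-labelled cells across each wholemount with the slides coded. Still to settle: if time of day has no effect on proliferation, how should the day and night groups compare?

A wholemount count reflects both the fraction of endothelial cells in S phase and how many endothelial cells there are. Differences in the amount of vasculature would just add noise if the groups were the same age, but all my day pups are P3 and all my night pups are P7. The plexus extends roughly a third of the way across the retina at P3 and most of the way by P7, covering several times the area, with a much longer growing front.

Dividing by endothelial number, using ERG staining, would correct for size. It would not remove the age effect, because the central vessels are becoming quiescent by P7, which could lower the labelled fraction. I need both clock times at closely matched ages, splitting each litter and bracketing the night collection with day collections before and after it.

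As planned, the groups should not match even if time of day does nothing. The night group will very probably have substantially more double-labelled cells per retina, simply because it is four days older.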